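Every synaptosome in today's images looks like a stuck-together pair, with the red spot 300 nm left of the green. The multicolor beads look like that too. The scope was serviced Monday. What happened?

Your color channels are out of register, almost certainly because of Monday's service. Each multicolor bead emits both colors from the same place, so the matching offset shows that the pairs come from the microscope. There is no reason to remake the prep.

The likeliest cause is a dichroic, filter cube or second camera that was moved or reseated. A stored channel correction may also have been reset, or, on a point scanner, the lasers may no longer be aligned with each other.

1. Take a z stack of 100 to 200 nm multicolor beads using today's objective, zoom and light path. Do this before anyone adjusts anything, because it lets you rescue today's images.
2. Measure the offset at the center and corners. A constant shift needs only a translation, whereas one that varies across the field usually needs an affine correction. Check for an axial offset as well.
3. Check that the registration setting is enabled, the correct cubes are fully seated and any DIC prism is out. If possible, image both colors sequentially through one multiband dichroic onto one detector. If the offset disappears, the separate cubes or detection paths are responsible.
4. Send the bead images to the service engineer and ask for realignment, leaving any laser adjustment to them. Tell the facility manager too, since other users' images since Monday may be affected.

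For the data you already have, calculate the transform from the beads and apply it to copies of the images. For a uniform shift, use Translate in Fiji to move the red channel right by the measured distance, for example three pixels at 100 nm per pixel. Don't align on the synaptosomes themselves, which could erase real separation between presynaptic and postsynaptic markers.

Test the correction on a second bead field, aiming for a residual error below about 50 nm. Once that passes, you can keep imaging, with a bead stack each session.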